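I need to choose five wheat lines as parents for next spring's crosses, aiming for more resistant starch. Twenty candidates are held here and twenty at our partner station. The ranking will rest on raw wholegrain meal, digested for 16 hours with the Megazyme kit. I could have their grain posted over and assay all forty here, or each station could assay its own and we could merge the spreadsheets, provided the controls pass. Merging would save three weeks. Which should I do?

I'll have the grain posted, and I'll make sure all forty lines get the same lot of pancreatic α-amylase. Sharing a bench isn't enough if I open unmatched kits.

Our stations order separately, so we may well hold different lots. That alone can make uncooked wheat wholemeal read twice as high, despite matching activity on the labels. I can't assume our gap would be that big, or that it couldn't be bigger. If the candidates are fairly close, the top five in a merged sheet could simply come from whichever station's enzyme leaves more starch undigested. I'd spend a season crossing the wrong parents.

Passing controls wouldn't protect me. They can remain essentially the same across lots that disagree on wholemeal, and so can purified high-amylose bread wheat starch.

First I'll count the tubes, allowing for repeats, then reserve that much of one lot and write down its number. I'll mill all the grain alike and mix up a reference wholemeal to accompany the kit controls in every run.

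If I look like running short, I'll test the replacement while I still have the original. That means well-mixed samples of each kind of wholemeal, plus one kit control, in triplicate with both lots and with nothing else changed. If only flour shifts, the control is blind to a lot effect and I won't merge. If the control shifts too, I'll look at enzyme strength or preparation, and still won't merge. If neither shifts, I can treat the lots as comparable for that flour, as closely as triplicates can tell.

Could we just exchange one flour and calculate a conversion factor? Lines may not shift alike, and checking that they do would eat up the time saved.

I need a fair comparison more than I need three weeks. I'll request the grain today and pick the parents from results obtained with one lot.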